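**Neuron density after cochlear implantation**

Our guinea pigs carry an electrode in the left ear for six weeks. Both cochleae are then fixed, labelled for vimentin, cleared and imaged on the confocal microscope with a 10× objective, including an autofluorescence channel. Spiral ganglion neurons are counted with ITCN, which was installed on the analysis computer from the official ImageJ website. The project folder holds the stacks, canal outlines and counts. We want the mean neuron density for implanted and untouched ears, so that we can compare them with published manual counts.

The download source matters here. ITCN exists in two versions, and the one from the ImageJ website reportedly has no threshold setting and runs at 0.0. It finds about 1.6 times as many neurons as a person does, probably because it accepts weak intensity peaks as cells. Taken at face value, its counts could make a depleted ganglion look healthy beside published values.

1. Look for a threshold field. If there is none, assume 0.0. Matching width and minimum distance to the cells will not ensure correct counts.
2. Recount at threshold 0.1 with the version from the Center for Bio-Image Informatics at UC Santa Barbara, because this comes close to manual counting. Start from a 17 µm cell diameter and an 8.5 pixel minimum distance at 10×, adapted to your pixel size.
3. Use outlines of Rosenthal's canal from about five mid-modiolar sections per region. Exclude sections shadowed by the electrode, since hidden neurons would look like losses.
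4. If recounting is impossible, multiply the existing counts or densities by 0.63 for a rough whole-cochlea mean. This is unreliable for single sections and must never be applied to counts made at 0.1.
5. Have some identical areas from every turn counted blind by hand, and divide the manual total by the automated total. Prefer this factor, since 0.63 rests on little evidence. Calibrate turns separately for regional comparisons, and recalibrate if the stain, species, optics or software release changes.
6. Calculate density as 10,000 × count / area in µm². Untouched ears should average around 20 neurons per 10,000 µm², so a mean above 30 calls for another look at the threshold.
7. Report the plug-in's source, the threshold and any correction, because readers need all three to compare their densities with ours.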